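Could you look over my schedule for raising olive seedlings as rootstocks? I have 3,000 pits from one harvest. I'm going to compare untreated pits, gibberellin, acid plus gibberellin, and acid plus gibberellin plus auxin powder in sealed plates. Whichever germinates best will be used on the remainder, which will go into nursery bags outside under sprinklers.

Add a matching test in the bags before treating the remainder. A plate ranking for stony seed can turn around in watered, draining soil, so you risk rejecting your most productive treatment. Sow all four groups from this harvest in plates and under the sprinklers on the same day, about 70 pits per group in each. Count for at least two months, continuing until emergence levels off. Omit the acid or auxin only if the bags do as well without it, and treat the remaining pits according to the outdoor ranking.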